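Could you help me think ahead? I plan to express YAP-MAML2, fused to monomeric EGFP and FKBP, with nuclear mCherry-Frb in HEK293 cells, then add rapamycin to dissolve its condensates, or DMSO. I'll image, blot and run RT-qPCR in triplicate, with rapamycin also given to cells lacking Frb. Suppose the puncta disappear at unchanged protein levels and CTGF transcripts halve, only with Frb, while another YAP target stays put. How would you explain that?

Start with what the controls tell you. Rapamycin inhibits mTORC1, which can alter transcription, but the cells lacking Frb get the same drug and their CTGF doesn't fall. The drop therefore requires Frb recruitment, and neither mTOR inhibition nor rapamycin binding to the FKBP tag explains it alone. The blot rules out simple loss of the fusion protein. The steady second target argues against a general transcriptional shutdown or wholesale inactivation of YAP-MAML2, given a treatment long enough for that transcript to turn over.

I did wonder whether the FKBP tag and its co-expressed partner might shift how readily YAP-MAML2 condenses before any drug is added. To change the interpretation, they would have to remove the condensed starting state, create puncta the protein wouldn't otherwise form, or differ between the arms. But FKBP is a small, monomeric domain, the EGFP is monomeric too, and FKBP and Frb have negligible affinity without rapamycin. Your DMSO and rapamycin cells carry identical constructs, and you see puncta in one and none in the other. A modest shift in baseline condensation might affect the size of the response, but it wouldn't produce a selective, drug-triggered fall in CTGF.

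Mechanistically, condensates can concentrate YAP-MAML2 with TEAD and coactivators at particular regulatory regions. Genes differ in how much they benefit from that. One may need a high local concentration for full output, while another is already adequately driven by dispersed complexes. The CTGF that remains could come from dispersed fusion protein, endogenous YAP/TAZ and any mRNA that has yet to decay.

So I would read this as a gene-selective contribution of condensation. YAP-MAML2 condensates boost CTGF expression, by roughly twofold at your time point, while the other target is maintained without visible condensates.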